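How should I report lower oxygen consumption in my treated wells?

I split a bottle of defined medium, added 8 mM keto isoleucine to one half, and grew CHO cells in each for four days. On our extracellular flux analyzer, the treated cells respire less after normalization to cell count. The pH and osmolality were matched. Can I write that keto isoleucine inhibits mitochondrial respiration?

Best answer: First measure riboflavin in both finished media, fresh and after four cell-free days in the incubator. Use LC-MS with standard addition. Keto isoleucine can deplete this vitamin without any cells present, so sharing a bottle does not guarantee equal supplies, and respiration needs cofactors made from it. If the levels differ, restore riboflavin, confirm the match by assay, and repeat the run. An effect that disappears points to the vitamin. Whether such losses actually slow respiration is not established. If the levels match throughout, no remedy is needed.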